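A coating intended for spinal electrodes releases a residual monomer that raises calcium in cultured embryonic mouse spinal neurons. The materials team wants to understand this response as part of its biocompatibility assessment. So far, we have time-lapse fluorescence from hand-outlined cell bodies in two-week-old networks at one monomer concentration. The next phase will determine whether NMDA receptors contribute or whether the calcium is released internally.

The conventional analysis would compare cell-body responses under MK-801 and ryanodine receptor blockade, accepting agreement as proof of the source. Its flaw is that both tests sample one compartment, where release can dominate even during substantial NMDA receptor influx elsewhere.

We will therefore quantify neurites and the entire cellular field alongside somata, using masks fixed before treatment and checked with NMDA. Each will yield background-corrected ΔF/F₀ at approximately one and five minutes. Vehicle and three monomer concentrations in threefold steps will be tested unblocked, with either blockade and with both.

The deciding endpoint will be ⁴⁵Ca accumulated during ten minutes of exposure, counted in lysates after washing with ice-cold calcium-free buffer containing 2 mM EGTA. To allow for blocker effects at rest, inhibition will equal 1 − (monomer with blocker − blocker alone)/(monomer − vehicle).

Suppression of evoked uptake by MK-801 will implicate NMDA receptors, though not necessarily direct activation, even if somata are insensitive. A dendritic location is only a likely explanation, which the neurite traces will test in spinal cultures.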